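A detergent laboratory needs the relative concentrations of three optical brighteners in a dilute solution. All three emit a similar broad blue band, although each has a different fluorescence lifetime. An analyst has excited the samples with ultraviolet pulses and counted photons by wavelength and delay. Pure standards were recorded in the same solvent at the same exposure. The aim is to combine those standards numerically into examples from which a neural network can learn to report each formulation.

Each brightener emits photons according to its brightness b_k, spectrum s_k(λ) and lifetime τ_k. For a single-exponential decay, background-subtracted and timed from its peak, unit concentration gives

P_k = b_k s_k(λ) exp(−t/τ_k).

An ideal mixture is M = Σ f_k P_k. Suppose a real one is g(λ)M, where g is a slight spectral distortion. Because the spectra are so alike, g can rival the differences between them. Dividing the matrix by one number retains this distortion, and a network trained on ideal sums mistakes it for composition. Synthetic validation, where g = 1, looks fine.

Dividing each channel by its own peak instead cancels g:

X = Σ w_k exp(−t/τ_k), with w_k = f_k b_k s_k / Σ f_j b_j s_j.

The fractions survive in the decay shape. Since the weights contain brightness, sum the concentration-scaled standards before dividing. Since small divisors amplify noise, exclude dim channels with one fixed mask. Estimate the peaks with a smooth polynomial across wavelength, and supply flattened X for both training and prediction.

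Changes affecting just one brightener do not cancel exactly, and practical evidence is sparse, so test both normalizations against real solutions of known formulation.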